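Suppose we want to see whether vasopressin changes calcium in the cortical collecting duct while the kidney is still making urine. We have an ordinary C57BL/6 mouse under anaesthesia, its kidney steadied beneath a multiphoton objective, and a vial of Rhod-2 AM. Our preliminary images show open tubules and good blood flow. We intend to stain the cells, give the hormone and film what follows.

You will be tempted to inject beneath the capsule. That lights up proximal tubules but leaves collecting ducts almost blank, even with sulfinpyrazone blocking export. Instead, micropuncture a distal tubule or the interstitium next to it, slowly infuse roughly 100–200 µM dye, and wait half an hour. The evidence is only qualitative, so check that the ducts themselves outshine uninjected ones. Then watch before you treat. In flowing ducts, loaded cells can brighten about threefold on their own. Credit vasopressin only when the change from an equally long baseline exceeds that seen with vehicle.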